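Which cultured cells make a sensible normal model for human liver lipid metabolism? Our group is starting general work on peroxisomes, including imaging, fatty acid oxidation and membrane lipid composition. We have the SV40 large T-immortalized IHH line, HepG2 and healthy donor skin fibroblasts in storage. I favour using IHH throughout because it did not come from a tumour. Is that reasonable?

Choose by readout, because IHH has no detectable PEX7. Without this receptor, proteins bearing peroxisomal targeting signal 2 (PTS2) remain in the cytosol, leaving phytanic acid α-oxidation and plasmalogens markedly deficient. The line still passes routine checks, since catalase enters by the PTS1 route and β-oxidation is preserved.

For α-oxidation or PTS2 imaging, thaw HepG2 or the fibroblasts. For plasmalogens or ether lipid synthesis, thaw the fibroblasts. HepG2 plasmalogens vary between labs and can be very low. Before relying on your stock, divide C16:0 dimethylacetal by C16:0 methyl ester and compare the ratio with fibroblasts assayed alongside it. IHH remains suitable for simply viewing peroxisomes with catalase, or for modelling plasmalogen deficiency.

Only one IHH stock underlies this advice, but presume yours is affected until you have tested it. Stain IHH and HepG2 for both catalase and thiolase. Catalase dots with diffuse thiolase indicate a selective PTS2 failure. Then immunoblot thiolase and alkyl-DHAP synthase. Both are trimmed inside peroxisomes, so seeing only their larger precursors means they never got in.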